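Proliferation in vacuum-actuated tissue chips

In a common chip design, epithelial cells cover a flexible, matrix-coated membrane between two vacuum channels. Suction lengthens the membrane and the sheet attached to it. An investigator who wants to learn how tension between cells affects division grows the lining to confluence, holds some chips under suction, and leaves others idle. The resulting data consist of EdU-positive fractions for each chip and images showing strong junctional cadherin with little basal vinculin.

Strain delivered through a membrane loads matrix adhesions as well as cell junctions. Matrix loading can activate focal adhesion kinase (FAK) even where basal vinculin is scarce. Because FAK promotes proliferation, it can cancel junctional inhibition, making actuated and idle chips look alike.

To separate these effects, perfuse a FAK inhibitor through both actuated and idle chips, beginning two hours before suction and continuing to the end. Start with 10 µM PF-573228 and titrate to the lowest dose that prevents the rise in basal FAK phospho-Tyr925 while cells remain attached and cycling. Include vehicle pairs, and perform control and α-catenin knockdowns under the same inhibition, since otherwise there may be no effect to abolish. Hold 20% strain for eight hours, supplying 10 µM EdU during the final two.

Divide each actuated fraction by its idle counterpart and compare log ratios across four or more independent runs. A decrease revealed by the inhibitor and lost after α-catenin depletion supports masked junctional inhibition. Evidence is limited and varies between laboratories, so verify the direction in each epithelium and confirm it with a second FAK-blocking approach.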